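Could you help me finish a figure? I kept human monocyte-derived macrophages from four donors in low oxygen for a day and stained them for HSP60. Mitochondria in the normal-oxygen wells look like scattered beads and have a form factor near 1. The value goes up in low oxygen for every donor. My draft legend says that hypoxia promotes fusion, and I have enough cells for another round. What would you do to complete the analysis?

A round mitochondrion becomes less circular whether it lengthens or buds to divide. Either change raises perimeter²/(4π × area), so your result could reflect fragmentation.

Use the remaining cells for confocal and electron microscopy at the same time point. In the electron micrographs, measure the longest span of roughly 100–150 mitochondria per condition across your donors, then compare distributions and donor means. If hypoxic profiles are smaller, write "consistent with fragmentation." If they are longer and you see continuous tubules, describe elongation. Until then, have the legend say "less circular."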